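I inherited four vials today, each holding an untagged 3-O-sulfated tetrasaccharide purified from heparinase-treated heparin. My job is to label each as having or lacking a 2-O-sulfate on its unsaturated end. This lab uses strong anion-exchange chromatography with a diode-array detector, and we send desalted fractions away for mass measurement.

The usual first move would be to see which vials resist Δ4,5-glycuronidase. But compounds of this class often resist with a free 2-OH, and changing the column does nothing to change that. Even with a fully digested control, I could not label a survivor.

I need Δ4,5 2-O-sulfatase. I will give a portion of each compound 20 milliunits in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature, keeping untreated portions for comparison. Those conditions are meant for tagged digests, so I will check them on a known 2-O-sulfated tetrasaccharide. If a parent gives way to a peak with different retention, I will collect it and ask whether it is 79.96 Da lighter. If nothing moves, the position is probably free.

Having no tag makes the cross-check easy. A terminal 2-O-sulfate should pull the maximum near 232 nm down about 2 nm, so I need references of each type under matching conditions. A vial gets a firm label only when enzyme and spectrum agree.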